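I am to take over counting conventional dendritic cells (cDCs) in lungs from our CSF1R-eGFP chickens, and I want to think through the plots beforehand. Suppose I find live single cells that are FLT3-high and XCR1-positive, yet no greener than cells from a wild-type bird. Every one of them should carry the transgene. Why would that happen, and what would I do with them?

I know that this happens in the spleen of unchallenged birds of this line, where some cDCs show little or no fluorescence. The reason is unknown. The transgene might be silenced, or the cells might be the faint tail of one weakly fluorescent population. I can't infer that they lack CSF1R, since dark splenic cDCs carry as much on their surface as green ones, at least in older birds.

For lung, this is only a possibility until I check, and I have no proportion to borrow. I'll stain about three reporter birds per group and a wild-type control, and acquire without an eGFP threshold. I'll exclude dead cells carefully, because they can bind the XCL1 used to detect XCR1. Then I'll draw the FLT3-high XCR1-positive gate on all live singlets, using fluorescence-minus-one controls, and confirm that its dark members are MHCII-high and negative for the macrophage marker MRC1L-B.

If they pass, a green gate would be discarding real cDCs. I'll count the whole cluster and report both eGFP fractions for each bird.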